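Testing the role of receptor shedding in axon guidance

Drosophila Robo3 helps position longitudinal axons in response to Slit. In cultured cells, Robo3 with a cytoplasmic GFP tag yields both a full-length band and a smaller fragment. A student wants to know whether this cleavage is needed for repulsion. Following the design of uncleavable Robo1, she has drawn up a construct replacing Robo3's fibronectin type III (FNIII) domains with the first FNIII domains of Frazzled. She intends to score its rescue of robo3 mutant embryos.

Reading weak rescue as a requirement for shedding would be a mistake. In cultured cells, this Robo3 chimera is cleaved normally but loses detectable binding to RPTP69d, a partner that raises Robo3 surface levels. Weak rescue could simply reflect too little surface receptor.

Begin by locating Robo3's own cut. Tag the two ends differently, blot lysate and medium, and compare deglycosylated fragments with truncation standards. Make several small deletions or substitutions there, preserving the FNIII domains where possible. At expression matched to wild type, require three things:

1. The cleaved fraction, fragment / (fragment + full-length), falls clearly on cytoplasmic-tag blots, and less ectodomain enters the medium.
2. Both RPTP69d and Slit still co-immunoprecipitate.
3. Coexpressed RPTP69d raises the ratio of surface-biotinylated to total receptor as it does for wild type.

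Make flies only with candidates that pass, then recheck cleavage in neural tissue. If none passes, phenotypes cannot be assigned to shedding alone. This route remains a proposal, since the evidence covers one chimera in culture and supplies no validated uncleavable Robo3.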